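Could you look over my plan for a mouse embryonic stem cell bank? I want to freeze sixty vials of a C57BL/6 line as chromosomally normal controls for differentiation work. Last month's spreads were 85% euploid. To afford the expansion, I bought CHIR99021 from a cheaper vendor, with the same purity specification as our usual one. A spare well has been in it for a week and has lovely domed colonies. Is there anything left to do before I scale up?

A karyotype describes cells under the conditions in which they were grown. In rat ES cells, another vendor's CHIR99021 can roughly double aneuploidy within three passages while cultures look healthy. The evidence is limited and may not extend to mice, so check directly.

Keep your stock in the usual product. Divide an unexposed, karyotyped vial between media differing only in vendor, passage three times, and score about 55 G-banded spreads from each. Scale up only if euploidy meets your banking standard and the confidence interval for the difference rules out a loss you would reject.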